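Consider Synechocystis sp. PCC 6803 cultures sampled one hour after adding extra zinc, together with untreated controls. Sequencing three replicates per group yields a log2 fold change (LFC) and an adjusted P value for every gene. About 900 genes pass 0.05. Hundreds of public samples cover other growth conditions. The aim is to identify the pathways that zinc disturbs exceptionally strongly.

Judge each change against that gene's variability across the public conditions. To see why, write approximately

|LFC| = f(TP) × r.

Here TP is transcriptional plasticity, f(TP) is the typical response of genes that flexible, and r is the treatment-specific excess. Sorting on LFC sorts on the product, so constrained pathways sink even when r is large.

To obtain TP, calculate every gene's standard deviation of log2(RPKM + 1) across the filtered, normalized compendium. Spread depends on abundance, so fit it against mean expression by LOESS (span 0.7, degree 1), then add the average fit to each residual.

Taking logarithms separates the factors:

log10|LFC| = log10 f(TP) + log10 r.

A LOESS fit against log10(TP) (span 0.5, degree 1) therefore leaves a residual e estimating log10 r. Fit significant increases and decreases separately. Adding a conventional offset from each direction's mean fitted value m gives

score = sign(LFC) × (10^e + 10^m).

Use this for preranked enrichment. If the decomposition holds, TP correlates with |LFC| but hardly with |score|. Newly enriched pathways still need experimental confirmation.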